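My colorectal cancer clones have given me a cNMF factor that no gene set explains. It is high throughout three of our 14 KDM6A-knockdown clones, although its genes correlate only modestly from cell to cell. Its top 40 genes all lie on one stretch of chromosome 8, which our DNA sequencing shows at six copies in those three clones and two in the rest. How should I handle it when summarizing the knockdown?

Label it a copy-number factor and proceed with your usual clone-level comparison. Unannotated factors can reflect transcriptional variability when individual cells switch on different subsets of genes, and that possibility warrants similarity and dispersion tests against shuffled data. Here, the genes occupy one segment amplified in exactly the clones using the factor, so the cells share a dosage change. Neighboring genes need not share a pathway, and sparse counts weaken their correlations. Report the amplification, and check that your knockdown conclusions hold with and without those three clones.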